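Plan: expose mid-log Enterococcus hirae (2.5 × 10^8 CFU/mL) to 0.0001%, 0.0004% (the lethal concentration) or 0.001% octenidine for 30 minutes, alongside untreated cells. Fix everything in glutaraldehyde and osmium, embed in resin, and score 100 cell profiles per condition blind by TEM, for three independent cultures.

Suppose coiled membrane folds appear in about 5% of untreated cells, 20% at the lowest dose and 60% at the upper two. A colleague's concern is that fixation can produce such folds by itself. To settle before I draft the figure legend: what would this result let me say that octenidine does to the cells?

Chemical fixation can produce coiled folds, called mesosomes, in Gram-positive bacteria. However, all four groups receive the same processing, so the untreated cells measure what fixation does by itself, which is about 5%. That background cannot explain a fourfold rise at the lowest dose and a twelvefold rise at the upper two. With 300 profiles per condition scored blind, these differences are well beyond counting error, provided the three cultures agree.

Octenidine could instead destabilize the membrane so that it coils during fixation. That would still be an effect of octenidine on the membrane, so it only means the legend should describe fixed cells. Showing that the coils exist beforehand would take cryofixation.

I can say that octenidine perturbs the cell membrane, detectably even below the lethal concentration. The legend can read: "Octenidine alters membrane organization in E. hirae. After 30 minutes of exposure, coiled membrane folds appeared in about 20% of chemically fixed cell profiles at 0.0001% and 60% at 0.0004% and 0.001%, compared with 5% in untreated controls."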